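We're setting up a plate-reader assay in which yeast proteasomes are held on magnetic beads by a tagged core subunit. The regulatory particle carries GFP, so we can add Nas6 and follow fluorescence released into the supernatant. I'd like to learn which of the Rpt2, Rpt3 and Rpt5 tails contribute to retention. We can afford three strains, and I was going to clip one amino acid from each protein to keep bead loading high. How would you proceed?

Take the entire three-residue HbYX motif off each subunit. Each strain will be viable, with enough 26S to work with. Clipping one residue suffices to sensitize Rpt3 and Rpt5, but can make Rpt2 appear irrelevant, whatever instrument reads the outcome.

Measure the fraction released with and without Nas6 in ATP-containing buffer, alongside wild-type beads. Anticipate the smallest response from Rpt2, even with its motif completely removed. That expectation comes from qualitative gels and growth tests, so confirm a borderline fluorescence signal by native immunoblotting before dismissing the tail.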